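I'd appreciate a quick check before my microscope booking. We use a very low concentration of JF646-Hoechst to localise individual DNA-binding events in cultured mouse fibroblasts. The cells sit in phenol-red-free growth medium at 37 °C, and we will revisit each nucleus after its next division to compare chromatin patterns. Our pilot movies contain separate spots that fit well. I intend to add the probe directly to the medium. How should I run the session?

Go ahead in your usual medium. A special buffer is worth considering when these probes are used on fixed, permeabilised bacteria, where Tris with 100 mM cysteamine gives brighter events than PBS. Your cells have to go on dividing, however. That gain cannot be assumed in living cells, and the recipe would not support their growth. Binding and unbinding already provide the flashes you need.

1. Maintain your normal temperature, humidity and pH control throughout the session.
2. Add probe at the concentration that gave separate spots in your pilot.
3. Use the lowest laser power and shortest recording that give usable localisations, with exposures close to the event duration.
4. Check that the localisation rate is steady, and estimate nearest-neighbour precision before merging consecutive detections.
5. Reconstruct over short time windows, since chromatin movement blurs long ones.
6. Return to each cell after division with the same settings.

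Keep an unilluminated field and an unstained well alongside, so you can tell whether light or probe delays division.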